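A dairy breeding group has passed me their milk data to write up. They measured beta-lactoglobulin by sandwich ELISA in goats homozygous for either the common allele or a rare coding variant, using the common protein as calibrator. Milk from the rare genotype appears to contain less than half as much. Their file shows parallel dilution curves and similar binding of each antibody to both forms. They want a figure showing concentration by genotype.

Most people would first plot the two groups and run a significance test. That would establish a difference in signal, but here genotype also changes the molecule being measured. Once held by the capture antibody, the rare form might present its detection epitope less well. Testing antibodies singly would miss that, and losing a fixed fraction of the response leaves curves parallel. The mechanism is unproven and I cannot predict the direction of any bias, so I need to measure it.

I will ask for milk of each genotype, purify both forms identically, and determine their concentrations by A280. Both go on one plate as dilution series in milk depleted of the protein, with four-parameter logistic fits. Dividing the rare form's apparent concentration on the common curve by its known concentration gives its response factor. If that holds steady across dilutions, I can divide the old readings by it, then verify with spiked samples. If it drifts, I will remeasure against the rare form itself.

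Should purification stall, densitometry of stained whey gels can check a gap this large. The figure waits for one of these checks.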